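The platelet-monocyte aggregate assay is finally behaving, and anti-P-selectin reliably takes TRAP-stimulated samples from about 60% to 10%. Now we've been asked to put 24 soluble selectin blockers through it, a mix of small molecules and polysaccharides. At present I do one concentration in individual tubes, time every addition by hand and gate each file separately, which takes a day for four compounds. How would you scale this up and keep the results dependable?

I'd move to 96-well plates with multichannel additions, a fixation stop and one gating template, then screen before doing full curves.

1. Prepare a master plate with three concentrations in duplicate, perhaps 1, 10 and 100 µM for small molecules and 1, 10 and 100 µg/mL for polysaccharides. That fits on two plates per donor.
2. Spread unstimulated, TRAP plus vehicle, and anti-P-selectin controls across each plate. Match DMSO, ideally at 0.1% or less.
3. Preincubate for 15 minutes, then add TRAP and later fixative in the same column order and rhythm. Keep your established stimulation time and mixing, and avoid EDTA because binding needs calcium.
4. First compare a control plate against your tubes, looking for Z′ around 0.5 or better and stable fixed samples throughout acquisition.
5. Collect at least 1,000 monocytes per well at a modest rate to limit coincidence. Batch gate, avoiding tight singlet gates, and normalise to each plate's controls.
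6. Confirm hits with eight-point curves in three donors. Check platelet activation with a noncompeting CD62P antibody to distinguish blockade from platelet inhibition.

Include compound-only wells, since some sulfated polysaccharides activate platelets. Long chains might also bridge cells, so if one raises aggregates, check CD62P for activation rather than just scoring it as inactive. Keep the time from blood draw consistent. Without a plate loader, prepare and fix in plates, then transfer to tubes.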